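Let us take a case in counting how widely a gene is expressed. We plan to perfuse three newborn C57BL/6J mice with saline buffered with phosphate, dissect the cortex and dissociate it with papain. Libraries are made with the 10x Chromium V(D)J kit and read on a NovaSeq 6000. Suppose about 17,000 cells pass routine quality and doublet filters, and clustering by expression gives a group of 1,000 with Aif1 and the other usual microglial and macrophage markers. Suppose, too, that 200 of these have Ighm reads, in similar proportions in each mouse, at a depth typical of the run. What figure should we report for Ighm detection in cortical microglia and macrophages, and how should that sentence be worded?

Because each read carries a cell barcode, our denominator is the 1,000 cells in the cluster, and our numerator is the 200 with Ighm reads. Ighm is best known from B cells, so we might ask whether residual blood supplied it. Perfusion removes most blood, however, and any surviving B cells would cluster separately on genes such as Cd79a. For doublets to explain the count, a fifth of our myeloid cells would have had to pair with a rare lymphocyte and then pass the filters. Free RNA is also an unlikely source, since newborn mice have very few plasma cells to release it. With similar proportions in all three animals, we can pool the counts.

We say "detected" because droplet sequencing misses some transcripts, and "transcripts" because the reads do not establish antibody production. The figure is 20%, and we write: "Ighm transcripts were detected in 20% (200 of 1,000) of cortical microglia and macrophages from three newborn C57BL/6J mice, with similar proportions in each animal."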